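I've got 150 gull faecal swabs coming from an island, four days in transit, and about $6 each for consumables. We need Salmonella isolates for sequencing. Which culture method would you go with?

I'd use buffered peptone water (BPW), then modified semisolid Rappaport-Vassiliadis agar (MSRV), then XLD. This is the ISO 6579-1 approach for animal faeces and should cost roughly $3 to $5 per sample before sequencing.

Have the swabs shipped in Cary-Blair, visibly loaded with faeces and chilled but not frozen. On arrival, incubate each in 10 mL BPW at 37°C for 18 hours. Spot 0.1 mL onto MSRV as three drops and incubate upright at 41.5°C, reading at 24 and 48 hours. Streak from the edge of any migration zone onto XLD and incubate overnight at 37°C.

Purify suspect colonies, confirm by invA PCR, and store at -80°C in 20% glycerol. Keep two or three per bird, since gulls can carry several serovars.

Spend any spare money on streaking the BPW directly onto XLT-4, which can catch strains that enrich poorly. MSRV misses nonmotile strains, so use RVS broth instead if those matter. If serovar diversity is the priority, add tetrathionate in parallel.

Freeze 1 mL of each BPW culture with glycerol so you can revisit negatives without another island trip.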